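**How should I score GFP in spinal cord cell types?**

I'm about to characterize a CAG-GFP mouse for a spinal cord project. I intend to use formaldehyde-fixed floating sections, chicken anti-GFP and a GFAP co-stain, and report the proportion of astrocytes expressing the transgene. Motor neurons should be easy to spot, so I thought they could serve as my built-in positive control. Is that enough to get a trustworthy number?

No, because neurons can stain beautifully while expressing astrocytes barely show. That happens in fixed forebrain from CMV-EGFP mice stained with a rabbit anti-EGFP, and prolonged Triton doesn't solve it. Heating the sections makes those astrocytes much brighter. It may uncover epitopes or help the antibody get in, but neither explanation is proven.

Your tissue, promoter, antibody and fixative differ, so the benefit isn't established for you. It is still the first thing to do in aldehyde-fixed sections like these. Put them in 0.1 M Tris, pH 8.0, plus 50 mM glycine for 15 minutes at 80°C, then continue with your primaries.

Take cord from a GFP-negative mouse through the same heating and double stain, and use identical microscope settings. That tells you how much green comes from background or the GFAP channel. Leave a couple of reporter sections unheated as well, to see what the step adds in cord.

For your final proportion, use the heated sections and count astrocytes that exceed the GFP-negative tissue.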